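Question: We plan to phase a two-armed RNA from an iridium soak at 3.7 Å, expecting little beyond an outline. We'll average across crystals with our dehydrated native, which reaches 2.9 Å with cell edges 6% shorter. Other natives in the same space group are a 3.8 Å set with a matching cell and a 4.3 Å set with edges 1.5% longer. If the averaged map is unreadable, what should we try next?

Best answer: You would be treating two copies of a jointed object as identical, although one sits in a much smaller space. Averaging reinforces features only where the copies superimpose. If the parts have shifted relative to each other, any single rotation and translation will misalign some of them, and real features get blended away.

Your dehydrated cell has lost about 17% of its volume, so the arms may have folded inward. You could then discard usable iridium phases because of the partner you chose. Such motion is the probable explanation for this kind of failure in multidomain proteins, on thin evidence, and for RNA it is a suspicion to test.

Try the 4.3 Å set next. With weak phases, a nearby cell can matter more than resolution, though the exactly matching one would add little phase information. Density-modify the iridium map, mask the tentative helices, and average using only the partner's amplitudes and sigmas, indexed consistently. Let the operator refine from near identity. If the partner was the trouble, the duplexes should become more continuous.

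Then cut out each arm's improved density and use the pieces as separate molecular-replacement models against the 2.9 Å data. Their placements should show whether the arms moved. Combine the solutions for phasing, and build only once both arms are readable.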